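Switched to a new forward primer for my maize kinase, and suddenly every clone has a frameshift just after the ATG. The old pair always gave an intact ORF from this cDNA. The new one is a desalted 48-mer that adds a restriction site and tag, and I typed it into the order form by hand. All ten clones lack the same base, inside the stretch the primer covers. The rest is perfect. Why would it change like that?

The primer is almost certainly missing that base, most likely through a typing slip. Each clone inherits that stretch from the oligo, and synthesis errors would usually vary between clones.

1. Compare the sequence on the supplier's specification sheet with your intended construct. If the base is absent, reorder by pasting from the file.
2. If the sheet is correct, suspect a faulty synthesis and ask for a free remake, ideally PAGE purified.

Before ordering, translate the planned construct to check that the tag and kinase are in frame. Then reamplify from about 1 ng of a sequenced clone, using a proofreading polymerase for 15 to 20 cycles, since the corrected primer will restore the base. Treat with DpnI, reclone and sequence three or four colonies. Screening more of the existing colonies is unlikely to help.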